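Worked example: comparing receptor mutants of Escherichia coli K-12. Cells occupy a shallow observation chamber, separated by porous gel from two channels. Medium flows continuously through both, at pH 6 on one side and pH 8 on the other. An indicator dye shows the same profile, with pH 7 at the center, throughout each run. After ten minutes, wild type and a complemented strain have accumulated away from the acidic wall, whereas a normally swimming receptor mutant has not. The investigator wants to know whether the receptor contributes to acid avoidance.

The position of cells after several minutes reflects both the gradient and the background pH they have experienced. When a dose of acid shifts the whole chamber, a mutant can fail to band despite sensing gradients normally, and the immediate response to a point source must be filmed instead.

Here, the flowing channels fix the profile, and the dye confirms that it never drifts. The endpoint can therefore be read as usual. Calculate the fraction of cells in the acidic half, compare strains across independent cultures, and report a reproducible difference as evidence that the receptor contributes to acid avoidance.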